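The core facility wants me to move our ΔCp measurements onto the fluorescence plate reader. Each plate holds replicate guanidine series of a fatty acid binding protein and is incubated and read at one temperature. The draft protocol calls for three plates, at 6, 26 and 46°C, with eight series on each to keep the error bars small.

I would trade replicates for more temperatures. Three plates determine three parameters exactly, so a misleading cold plate would leave no trace in the fit. Apparent ΔG can flatten out on cooling, as it does below 15°C for wild-type E. coli RNase H, and including such values understates ΔCp. Reading fluorescence still relies on the same two-state assumption. That precedent is a single protein, so I must test ours.

I will run three series each at 6, 11, 16, 26, 33, 40 and 46°C with our exact construct, leaving cold plates sealed at least overnight. Starting from 16°C upward, I will fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin, with Ts the temperature of greatest stability and ΔHs the enthalpy there.

The two coldest plates join the fit unless they depart systematically from its prediction by more than replicate and prediction errors allow. I will also step the cutoff upward, since a ΔCp that grows and then holds steady suggests a plateau. The protocol will require reporting that trend and every excluded plate.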